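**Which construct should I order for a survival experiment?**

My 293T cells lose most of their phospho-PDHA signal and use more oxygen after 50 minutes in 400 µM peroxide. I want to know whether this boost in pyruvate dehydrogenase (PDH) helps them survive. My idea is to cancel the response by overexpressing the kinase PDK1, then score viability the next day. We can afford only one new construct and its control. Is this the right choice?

Hold the order, because the response you want to cancel is probably a drop in PDH activity. Reversible oxidation of DLAT at Cys488, Cys586 and Cys618 can suppress the complex even when PDHA is largely dephosphorylated, and glutamine can account for the extra oxygen use. More kinase would then inhibit an already inhibited enzyme.

Settle the direction first, especially as different groups get different results. Take treated and untreated dishes of equal density, isolate mitochondria with phosphatase inhibitors, and assay PDH relative to protein. Keep reducing agents out of the preparation, or you could lose the inhibition before measuring it.

If activity falls, buy DLAT with all three cysteines changed to serine, and use wild-type DLAT as the control. Each should replace the endogenous protein. A single substitution gives only partial protection.

Confirm that the triple mutant keeps its activity in peroxide, then score survival. Normalize each line to its own untreated wells, because the mutant has higher PDH activity at baseline. That design asks whether shutting PDH down helps or harms your cells.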